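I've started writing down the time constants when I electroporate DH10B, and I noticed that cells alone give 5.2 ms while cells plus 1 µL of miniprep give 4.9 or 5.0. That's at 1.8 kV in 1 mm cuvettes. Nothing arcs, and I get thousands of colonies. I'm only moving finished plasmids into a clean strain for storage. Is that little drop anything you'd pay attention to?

No, that drop is normal. A miniprep carries a little buffer and residual salt, which makes the sample slightly more conductive and shortens the pulse. At the usual 25 µF and 200 Ω, the nominal time constant is 5 ms, so 4.9 to 5.2 is just where you want to be.

I'd only pay attention if it fell below about 4 ms or you started getting arcs. If that happens only with DNA, dilute the prep tenfold in water. If cells alone read low, they need another wash.

For storage you only need one good colony, so carry on as you are. If the plates are crowded, use 1 µL of a 1:100 dilution of the plasmid, or streak out some of the recovery, to get well-separated colonies for your glycerol stocks.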